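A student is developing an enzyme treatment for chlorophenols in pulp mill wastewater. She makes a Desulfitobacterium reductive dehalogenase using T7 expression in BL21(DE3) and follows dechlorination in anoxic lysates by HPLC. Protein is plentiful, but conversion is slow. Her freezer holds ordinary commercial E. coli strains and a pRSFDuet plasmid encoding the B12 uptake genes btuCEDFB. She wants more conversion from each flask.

Question 1. What should she change first?

She should try the gene behind a trc promoter in DH5α. More protein is of no use unless it folds and acquires cobalamin and two iron-sulfur clusters. This cloning strain can deliver considerably more activity than BL21(DE3), even relying on its own B12 transport.

Question 2. Her uptake plasmid has T7 promoters. Should she leave it out of a strain with no T7 polymerase?

No, she should include it, because omitting it may cost about half the activity and cobalt loading. Low-level transcription from many plasmid copies might supply enough transporter, although that mechanism is unconfirmed.

Question 3. How can she tell whether this suits her enzyme?

The advice has a slim evidence base, so she should compare hosts carrying matching plasmids and run an empty-vector control for the helper. She should rank them by product per amount of cells, assayed with titanium(III) citrate and methyl viologen. After purification, moles of cobalt divided by moles of enzyme gives occupancy, with one meaning full cobalamin loading.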